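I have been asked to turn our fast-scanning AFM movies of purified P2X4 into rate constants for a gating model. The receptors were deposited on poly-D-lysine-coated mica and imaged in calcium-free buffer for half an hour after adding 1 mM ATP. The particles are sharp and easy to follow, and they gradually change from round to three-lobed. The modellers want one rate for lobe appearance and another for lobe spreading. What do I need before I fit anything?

These movies come from receptors stuck to a support, so any rate I extract belongs to protein and support together. Polylysine keeps particles still, but it may restrain their subunits, and its positive charge may sequester ATP. Needing minutes at a millimolar dose worries me, because loosely held P2X4 can change within seconds. My constants could be a hundredfold too small or worse. Above all, I need new movies with weaker attachment.

1. I will cover freshly cleaved, uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
2. I will rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Calcium stays out because it can suppress spreading.
3. I will adsorb protein for about 30 minutes and rinse gently, aiming for at least ten separated particles per field.
4. I will add 200 µM caged ATP in that buffer, shielded from light, and calibrate how much a flash releases.
5. I will record a baseline and uncage while scanning at two frames per second, going faster only if noise allows.
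6. The receptors will wander, so I will locate them in every frame, align them and average about ten at each time after the flash.

Before fitting, I want to see that UV alone does nothing, washout reverses the change, and each receptor's lobes travel together. I will inspect single particles and unsymmetrized averages without selecting for lobes. A supported bilayer gives me a cross-check, and a fallback if particles detach.

The evidence for blaming the coating is thin, since pH and ATP delivery could contribute, so I will match both across surfaces. If lobes appear within one frame, the modellers get only a lower bound on that rate. I must also tell them that spreading does not prove pore dilation.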